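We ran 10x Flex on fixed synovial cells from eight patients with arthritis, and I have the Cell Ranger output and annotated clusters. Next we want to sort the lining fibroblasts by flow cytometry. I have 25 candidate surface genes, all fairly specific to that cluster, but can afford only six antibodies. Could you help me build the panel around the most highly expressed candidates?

Flex probes for the same gene can differ in yield by more than a hundredfold. Most gene totals sum about three probe pairs, so a candidate with one working probe could read threefold lower than an equally abundant one with three. That could change which antibodies you buy, so inspect the probes first.

1. Restrict the raw probe-by-barcode matrix to real cells, pooling all patients.
2. Compute each probe's mean, including zeros, and divide it by the highest probe mean for its gene. Distrust these ratios for barely detected genes.
3. Drop probes with ratios below 0.2, using one list for everyone. Try 0.1 and 0.3 too, since the cutoff is a heuristic.
4. In each cell, divide each gene's retained counts by its number of retained probes, then normalize.
5. Confirm that each candidate's dominant probe marks lining fibroblasts and that no discarded probe identifies a rare subset.

Rank the candidates with both these values and the default sums, because the adjustment has no proven accuracy benefit. Favor genes that rank well both ways, and settle disagreements with trial stains, since neither value measures surface protein.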